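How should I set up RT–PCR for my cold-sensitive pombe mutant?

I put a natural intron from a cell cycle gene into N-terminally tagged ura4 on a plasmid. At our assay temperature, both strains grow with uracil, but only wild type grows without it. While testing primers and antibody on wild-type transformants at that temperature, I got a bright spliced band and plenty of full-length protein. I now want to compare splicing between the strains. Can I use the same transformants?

Keep your plasmid and run the two strains side by side, because your wild-type test already shows that its products are easy to detect.

Reusing a plate reporter causes trouble when it splices so poorly that wild type survives on an amount too small for gels or blots. Both strains then look nearly blank, and you need a graded series to find an intermediate construct. Your bright band and plentiful protein rule that out, so the ordinary procedure applies.

1. Grow several independent transformants of each strain at the assay temperature. Supply uracil so that the mutant can grow, maintain selection for the plasmid's other marker, and harvest at matching densities.
2. Split each culture for RNA and protein. Treat the RNA with DNase and reverse transcribe equal amounts. Include reactions without reverse transcriptase, since leftover plasmid gives the same band as unspliced RNA.
3. Amplify with primers flanking the intron, stopping before the reaction plateaus. A splicing defect should shift signal from the shorter product toward the longer one.
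4. Blot equal amounts of protein for the tag, with a loading control. Look for reduced full-length Ura4. Your N-terminal tag may also reveal a truncated product from intron-retaining RNA, which shows that the reporter is expressed. An efficiently spliced reporter makes a useful positive control for both the gel and the blot.
5. For a numerical comparison, run quantitative RT–PCR with a primer spanning the exon junction. Check that it amplifies from an intronless plasmid and not from the intron-containing one. Normalize to another transcript from the reporter plasmid. If amplification efficiency is close to perfect, relative abundance is 2^(Ct of reference − Ct of spliced product). Divide the mutant value by the wild-type value.

You can then present growth, RNA and protein together, all from the one construct.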